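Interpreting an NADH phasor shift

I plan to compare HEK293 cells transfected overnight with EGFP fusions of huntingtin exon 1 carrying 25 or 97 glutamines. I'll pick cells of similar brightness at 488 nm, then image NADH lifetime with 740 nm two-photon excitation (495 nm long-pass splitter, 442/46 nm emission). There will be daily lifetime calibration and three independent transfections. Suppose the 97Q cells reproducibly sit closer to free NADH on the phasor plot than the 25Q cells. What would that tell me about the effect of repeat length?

Your comparison depends on the two groups differing only in repeat length, so I'd first consider the tag. Expressing EGFP and undergoing transfection can both burden cells, but both groups share these, and you are matching brightness. The tag would have to act quite differently in the two fusions to produce the shift, so a general EGFP effect is an unlikely explanation.

EGFP could also contaminate the lifetime signal, as it is somewhat excited at 740 nm. However, your filter passes about 419–465 nm, where EGFP emits very little. Any leak should be similar at matched brightness, and its lifetime of roughly 2.5 ns would pull the phasor away from free NADH, at about 0.4 ns. Extra leakage from bright 97Q inclusions would therefore tend to mask your result.

Inclusions do complicate the matching, since they concentrate fluorescence and can displace normal cytoplasm. They would need to contribute an appreciable share of the blue photons to move a whole-cell phasor, which is unlikely for most cells after overnight expression. Masking them and comparing like compartments in cells with diffuse fluorescence would settle that from the images you already plan to collect.

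A reproducible shift would thus support the conclusion that expanding the repeat from 25 to 97 glutamines increases the free fraction of NAD(P)H relative to the protein-bound fraction in these cells, at comparable expression. That is consistent with less oxidative metabolism and greater reliance on glycolysis, although the phasor doesn't measure flux or separate NADH from NADPH. Oxygen consumption and lactate measurements would test that further step. With two lengths, you would have shown an effect of expansion in this exon 1 overexpression model, and you would need intermediate lengths to say whether it is graded or has a threshold.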